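# Timing DTSSP crosslinking to keep desolvated protein nanoparticles small

When the recombinant tetrameric M2e protein 4MtG is desolvated with ethanol, particles grow larger the more DTSSP crosslinker is present, and they form smaller without it. Adding DTSSP early to lock in a small size therefore backfires. The ratio of ethanol to protein solution has only a weak effect.

The cause has not been shown. DTSSP may bridge proteins as they cluster. Alternatively, it may preserve large particles that would otherwise break up or partly dissolve on resuspension. Dissolution would cost yield, so measure protein recovery along with size.

For small particles, leave DTSSP out during desolvation. The following is a workable way to fix them afterward, though not a proven best one. With 4MtG, expect average diameters of roughly 200 nm by light scattering.

1. Start with 1.2 mL of 4MtG at 3.2 mg/mL in Dulbecco's phosphate-buffered saline (DPBS).
2. Drip in 4.8 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature.
3. Pellet at 15,000 × g for 15 minutes at room temperature.
4. Sonicate into 1 mL of DPBS. If you want a coat, include the coating protein now, at about 3 mg/mL for headless hemagglutinin.
5. Add DTSSP to 5 mM and stir for one hour at 4 °C.
6. Quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes.
7. Pellet at 20,000 × g for 30 minutes at 4 °C, then sonicate into 1 mL of DPBS.

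Whether the trend holds for other core proteins or other crosslinkers is not established, nor is the effect of DTSSP dose after assembly. Crosslinking during desolvation remains a reasonable choice when you want larger particles. In that case, try raising the early dose first, and calibrate it against your target size.

To check your system, desolvate aliquots with zero, low and high DTSSP, fixing the zero-dose batch afterward. Sonicate alike, then compare size and recovery.

- If the late-fixed batch is smallest with acceptable recovery, use it.
- If it redissolves, try the lowest early dose that preserves it.
- If size stays flat or falls with dose, vary pH or protein concentration.

If you cannot run the check and need small particles, desolvate without DTSSP and crosslink afterward in buffer.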